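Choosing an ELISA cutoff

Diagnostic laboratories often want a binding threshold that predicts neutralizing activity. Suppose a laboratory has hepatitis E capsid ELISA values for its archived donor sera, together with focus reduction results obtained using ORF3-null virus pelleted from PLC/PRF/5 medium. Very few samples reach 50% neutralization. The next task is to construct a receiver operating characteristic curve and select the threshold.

A cutoff calculated immediately would treat many neutralizing sera as negatives. Virus from PLC/PRF/5 medium remains cloaked in membrane despite both ORF3 loss and pelleting, which corrupts the reference classifications.

Expose the capsid with 1% sodium deoxycholate for 2 hours at 37°C, followed by 50 kDa ultrafiltration. Exclude residual toxicity and retitrate the retained virus. Since generality across strains is uncertain, check control sera against stripped and mock-treated aliquots. Then reclassify the donors and fit the curve. The resulting threshold predicts anti-capsid neutralization but does not establish immunity to circulating enveloped virus.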